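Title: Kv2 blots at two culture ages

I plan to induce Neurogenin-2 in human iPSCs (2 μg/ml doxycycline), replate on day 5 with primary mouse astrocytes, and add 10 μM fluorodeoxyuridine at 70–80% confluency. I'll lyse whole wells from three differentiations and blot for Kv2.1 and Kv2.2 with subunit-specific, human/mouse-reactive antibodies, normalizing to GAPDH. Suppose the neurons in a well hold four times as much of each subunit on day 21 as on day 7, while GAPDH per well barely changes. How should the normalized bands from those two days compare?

Four times as much channel divided by the same amount of GAPDH should give normalized bands about four times as strong on day 21.

The mouse astrocytes could upset this in two ways, since whole-well lysates include their protein. If they multiplied and added GAPDH, the larger denominator would hide part of the increase. Here fluorodeoxyuridine limits their growth, and you have specified that GAPDH per well barely changes, so it makes no difference which cells supply it.

They could also contribute Kv2 that your antibodies recognize. A constant astrocyte signal equal to the day-7 neuronal signal would shrink the change from fourfold to 2.5-fold. However, Kv2.1 and Kv2.2 are predominantly neuronal in such cultures, and astrocytes should add little to either band.

The simple expectation therefore holds. With detection in the linear range, Kv2.1/GAPDH and Kv2.2/GAPDH should each be roughly four times higher on day 21 than on day 7, reflecting the rise in neuronal channel protein per well.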